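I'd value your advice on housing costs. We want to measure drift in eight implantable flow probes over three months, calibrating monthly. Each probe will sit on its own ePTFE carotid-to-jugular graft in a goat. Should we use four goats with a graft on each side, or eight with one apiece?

The cheaper option alters a vessel and also the vessel that would cover for it. Redundancy gives little protection when both members face the same injury at once.

Here that injury is stenosis where graft meets vein. Both jugulars can narrow in roughly a month, and if collateral veins are inadequate, the brain swells. Each goat euthanized would end two probe records before you had much of a drift curve. Labs disagree about how readily this happens, so look for it as you go.

Take eight goats, randomize the side, and leave the other jugular alone. That should keep the head draining, though it won't stop the grafted vein from narrowing. Your probes can show good flow despite a tightening outlet, so image both veins weekly too. Bilateral narrowing calls for prompt veterinary assessment, and dullness, head pressing or seizures need emergency care.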